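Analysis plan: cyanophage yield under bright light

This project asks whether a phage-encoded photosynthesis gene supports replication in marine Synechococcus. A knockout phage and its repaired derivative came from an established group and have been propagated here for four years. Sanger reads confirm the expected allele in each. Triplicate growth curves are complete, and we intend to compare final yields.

Before crediting any yield difference to the knockout, we will sequence the whole genomes of both assayed lysates, align them to one reference and list unshared variants. Even a reputable laboratory's pair can have correct target alleles yet differ by a dozen or more protein-altering mutations. Local reads miss these, and replicates repeat their effects. If only the edit differs, attribution can proceed. Otherwise, we will remake the pair from one clone, resequence and measure again. Meanwhile, reports will state that mutations outside the verified locus remain possible causes.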